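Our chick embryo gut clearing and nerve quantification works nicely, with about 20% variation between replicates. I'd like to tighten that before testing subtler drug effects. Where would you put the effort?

I'd put it into matching stage and sampling position, since gut innervation changes quickly with both. Stage by Hamburger and Hamilton criteria, image a fixed region relative to the ceca, and fix with consistent stretch.

First, though, find where the variation enters. Reimage and reanalyze a few samples, then compare adjacent pieces processed separately. If repeat measurements disagree, tighten segmentation and average more fields. If adjacent pieces disagree, look at staining and shrinkage.

If both agree, your 20% is mostly biological, which is quite respectable, and design will gain you more. Put vehicle and drug in every batch, analyze blind, and include batch in the model. At that variation, 80% power takes about 17 embryos per group for a 20% effect, or 29 for a 15% effect.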